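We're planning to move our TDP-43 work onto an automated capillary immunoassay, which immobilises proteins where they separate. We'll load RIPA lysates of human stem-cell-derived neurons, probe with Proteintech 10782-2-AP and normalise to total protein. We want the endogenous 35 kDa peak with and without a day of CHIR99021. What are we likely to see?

People often fear losing small proteins during transfer, but your instrument has no transfer step.

My concern is that one recognition event has to reveal different versions of a target. Versions outside its reach produce an ordinary-looking negative. A short PCR test for papillomavirus integration does this when the viral DNA breaks outside the stretch being amplified, and the sample is called intact.

Your overlooked version could be the fragment. On fluorescent westerns, this polyclonal can miss it while detecting full-length protein, despite an overlapping immunogen and for no known reason. Two flat traces could then suggest an inactive drug, although in neuroblastoma cells the fragment can fall by more than half. Labs don't all agree, and I can only suspect that the problem extends to capillaries.

Try Abcam ab57105 first, titrating it alongside the polyclonal on vehicle lysate. As a reference, blot that lysate onto PVDF and use ab57105 at 1:1,000 overnight at 4°C. A true fragment peak should shrink with TDP-43 knockdown. Run the treated samples only when the vehicle peak could lose over half its area and still be measured.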